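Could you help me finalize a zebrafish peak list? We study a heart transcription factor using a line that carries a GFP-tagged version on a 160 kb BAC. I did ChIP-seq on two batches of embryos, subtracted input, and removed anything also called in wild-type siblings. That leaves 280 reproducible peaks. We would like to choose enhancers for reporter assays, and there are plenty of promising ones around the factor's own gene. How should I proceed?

First, find the BAC's full genomic coordinates and set aside every peak between its ends. Transgene reads align there regardless of the insertion site, and the extra copies probably inflate background differences enough to survive both controls. Both batches carry the BAC, so reproducibility does not help.

Derive the motif from the remaining peaks. Restore an excluded peak only with independent support, such as a strong match near a distinct summit, provided random windows of equal size in the interval rarely match. Choose reporters from that list, and report the other BAC peaks as unresolved.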